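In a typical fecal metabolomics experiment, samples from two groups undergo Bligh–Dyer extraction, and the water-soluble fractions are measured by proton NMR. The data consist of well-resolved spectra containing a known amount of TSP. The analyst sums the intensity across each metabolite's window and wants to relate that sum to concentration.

Extraction can leave broad signals beneath sharp peaks at 1–5 ppm. Integrating over width w therefore gives I = A + bw, where A is true area and b is sample-dependent mean background. Rescaling cannot eliminate bw, but 3 kDa ultrafiltration can remove its source.

Alternatively, because background varies slowly, nearby minima approximate it. Calculate z(i) = y(i) − min[y(i−n), …, y(i+n)] from spectrum y, and rezero on an empty region. Begin with n spanning 175 Hz, tune one shared value against ultrafiltered aliquots, and integrate away from water. Validation is limited, so check by standard addition.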